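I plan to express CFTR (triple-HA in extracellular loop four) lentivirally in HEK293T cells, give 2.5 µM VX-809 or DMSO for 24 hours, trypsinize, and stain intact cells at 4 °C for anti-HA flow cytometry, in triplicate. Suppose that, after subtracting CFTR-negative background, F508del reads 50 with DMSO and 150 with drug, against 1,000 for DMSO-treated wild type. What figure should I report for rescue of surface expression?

Let's put everything on the wild-type scale first. With background already removed, we have 50/1,000, or 5%, for untreated F508del and 150/1,000, or 15%, with drug. Because we stain intact cells in the cold, the antibody sees surface protein and trafficking is largely halted.

Could the tag distort that comparison? It would have to disrupt folding badly or alter the mutant's response selectively. Loop four is a well-established site that tolerates this insertion, and our numbers behave as they should: wild type reaches the surface, F508del mostly fails to, and VX-809 corrects it partially. Any effect on gating lies outside what we are measuring, so we have little reason to discount the result.

What about trypsin, which meets that loop before the antibody does? The HA epitope has no lysine or arginine, although the surrounding loop does. A single nick would leave the tag tethered to a membrane helix, so losing it takes cuts on both sides. Even then, a similar fractional loss across samples cancels in our ratios. With a brief, matched digestion followed by quenching and chilling, a differential loss large enough to explain a threefold change is unlikely.

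We should report that VX-809 raises F508del surface expression threefold, from 5% to 15% of DMSO-treated wild type. If we need one figure, it is 15% of wild type, with the 5% baseline stated beside it. That is a gain of 10 percentage points, and it describes surface abundance rather than chloride transport.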